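Imaging fluorescent cargo is meant to reveal whether a yeast mutant can import proteins into its peroxisomes. However, the carrier Pex7 is so plentiful that a faulty mutant can deliver normally, failing only when carrier is made scarce. Any test with that much slack can pass badly weakened machinery.

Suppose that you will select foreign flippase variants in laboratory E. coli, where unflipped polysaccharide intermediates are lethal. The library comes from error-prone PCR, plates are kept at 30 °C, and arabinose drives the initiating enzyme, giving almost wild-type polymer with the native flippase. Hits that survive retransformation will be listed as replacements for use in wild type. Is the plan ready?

Not while it rests on one pass-or-fail outcome, which partial activity may satisfy. Growth corresponds to cargo delivery, and induced pathway entry may supply the slack, although the mechanism is untested. The list would probably be too long.

Variants that rescue under induction often fail at native expression. Near-normal yield with an efficient flippase does not measure the extra burden on a weak one. Unlike in yeast, the stricter condition here is the native one, so add these steps.

1. Measure each hit's polymer per cell mass, discarding nonproducers.
2. Build a strain with the initiating enzyme under native control and an inducible native flippase elsewhere.
3. With that copy induced, put each variant at the native flippase locus.
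4. Plate dilutions with and without inducer, comparing colony counts and sizes.
5. For those that pass, delete the inducible copy and confirm polymer production.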